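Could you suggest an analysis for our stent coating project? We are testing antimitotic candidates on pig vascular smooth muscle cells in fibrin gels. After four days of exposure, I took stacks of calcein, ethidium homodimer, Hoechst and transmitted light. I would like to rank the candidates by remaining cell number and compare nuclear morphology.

First overlay Hoechst on calcein for every candidate. If nearly all bodies contain a single nucleus, you can count nuclei. Check because a drug can abolish nuclear staining in cells that still exclude ethidium, which would make a candidate look better at reducing cell number than it is. High-dose FDI-6 can hide roughly half a population this way, though whether your compounds do so is unknown.

If you see empty-looking bodies or broken nuclei, analyze all conditions as follows. Outline cells from calcein with no nuclear seeding, keeping elongated shapes. Add dead cells from ethidium, flag those seen only in transmitted light, and report unsplittable clusters separately. Detect DNA independently and attach each piece to its cell, so that five fragments still mean one cell.

Rank candidates on body counts. For each gel, divide the number of cells lacking detectable nuclei by the total, and do likewise for fragmented nuclei. Show both fractions with your morphology data, which describe only cells that stained. Finally, have someone count bodies blind for each candidate.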